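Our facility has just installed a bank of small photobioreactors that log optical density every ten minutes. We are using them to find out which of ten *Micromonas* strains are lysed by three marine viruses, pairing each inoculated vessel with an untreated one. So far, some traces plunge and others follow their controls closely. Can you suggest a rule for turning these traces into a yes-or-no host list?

Frequent logging still observes only cells in suspension, so no threshold can tell you whether a strain would clear on a plate. Add a soft agarose assay for every combination. Algal viruses can show lysis only on plates or, less often, only in liquid. That knowledge rests on *Ostreococcus*, and your paired assays will show how much it matters here.

Feed both assays from the same starters and lysates, with matching light and temperature. Load reactors with about 10^6 cells and 10^7 particles per ml. Sample chlorophyll fluorescence as well for about fifteen days, divide by the controls, and look for slow losses or rebounds. Meanwhile, suspend exponentially growing cells in 0.15% agarose medium, let it set, add two 3 µl drops of lysate and assess clearing after a week.

When reactor and plate disagree, repeat with serial dilutions, where single plaques indicate propagation. Measure production as ln(final/initial particle concentration), validating increases by isolation-host titration against a cell-free control.

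Replace your yes-or-no list with separate reactor, plate and production results. For strains that cannot grow embedded, try several doses and limit your conclusions to liquid.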